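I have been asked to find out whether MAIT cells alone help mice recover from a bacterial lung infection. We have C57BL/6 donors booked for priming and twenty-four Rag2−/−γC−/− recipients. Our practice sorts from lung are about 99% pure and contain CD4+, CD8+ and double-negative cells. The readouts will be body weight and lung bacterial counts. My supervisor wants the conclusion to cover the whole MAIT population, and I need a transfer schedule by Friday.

That last 1% matters. In empty hosts, conventional T cells can reach about a tenth of the T cells within two weeks, enough to muddy any claim of protection.

Anti-CD4 plus anti-CD8 would remove them. My instinct is to reject that, since many of my MAIT cells carry those targets. But carrying a target need not mean lasting loss from a graft that goes on to expand. After a short, early course, conventional T cells become undetectable, while eventual MAIT frequency barely changes and all three subsets persist in roughly wild-type proportions. The reason is unknown.

So my schedule is this:

1. I will harvest donor lungs seven days after bacterial priming, because naive lungs yield few MAIT cells.
2. I will sort live CD45+ CD3+ MR1–5-OP-RU tetramer+ cells, record their subset split, and inject 10^5 intravenously per host.
3. I will give 0.1 mg of each antibody intraperitoneally on day 2 and day 5, then stop.
4. I will infect no sooner than day 14, once the population has stabilised.
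5. I will include hosts given antibody without cells, so that an antibody effect on bacterial counts cannot pass for protection.

The evidence for subset preservation is limited and descriptive, so I will first pilot treated against untreated recipients. Tetramer-negative T cells should vanish with treatment. I need absolute MAIT counts too, since removing contaminants raises the percentage without adding a cell. I will compare subsets with both the input and the untreated mice. If CD4 or CD8 staining is absent, I must exclude masking by leftover antibody before calling it loss.

Modest shifts or an early dip remain possible, and changing the dose, clones or timing would mean revalidating. Otherwise, I expect a mixed graft and will analyse all three subsets.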